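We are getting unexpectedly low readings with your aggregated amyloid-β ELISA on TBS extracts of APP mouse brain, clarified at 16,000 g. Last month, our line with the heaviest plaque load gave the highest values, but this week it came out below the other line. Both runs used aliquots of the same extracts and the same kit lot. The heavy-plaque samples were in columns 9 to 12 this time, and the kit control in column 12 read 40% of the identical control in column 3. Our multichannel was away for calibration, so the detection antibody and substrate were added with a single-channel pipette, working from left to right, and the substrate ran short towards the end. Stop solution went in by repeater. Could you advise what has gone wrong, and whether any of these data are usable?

The likeliest cause is the substrate addition. The last columns received too little and, because you pipetted slowly but stopped quickly by repeater, also had less time to develop. Later addition of detection antibody may have contributed. An identical control reading 40% in column 12 shows a position effect large enough to explain your reversal, so there is no reason yet to suspect the extracts.

I wouldn't use this plate to compare the lines, or rescale it, because two controls cannot define the gradient and mouse line is confounded with position. Early columns beside the standards are provisional at best, provided the column 3 control was in range. Last month's results stand if their controls passed.

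Repeat with fresh aliquots, interspersing both lines in duplicate and placing controls at the left, middle and right. Prepare 10 to 20% extra of each reagent, and add substrate and stop in the same order at the same pace. Without the multichannel, use the repeater with a clean tip for each reagent, or run fewer strips.

If the controls then agree within about 15 to 20% but the heavy-plaque samples remain low, run a dilution series. Corrected values that rise with dilution suggest interference or a hook effect. If they don't rise, check those aliquots' freeze-thaw history.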